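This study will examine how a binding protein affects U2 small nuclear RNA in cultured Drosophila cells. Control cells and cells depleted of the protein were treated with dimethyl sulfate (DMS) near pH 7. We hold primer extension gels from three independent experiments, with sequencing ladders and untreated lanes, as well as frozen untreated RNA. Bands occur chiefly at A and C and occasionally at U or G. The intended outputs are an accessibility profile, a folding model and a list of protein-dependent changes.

These bands arise when DMS methylates a base and reverse transcriptase stalls. At neutral pH, A and C dominate. Cellular RNA also contains pseudouridine, which sequences as U but apparently reacts more readily. Discarding U bands could therefore hide modifications, while reading them structurally could exaggerate the evidence. Support for this explanation is slight and conflicting, so we will verify it in fly RNA.

1. Before any masking, we will record U and G stops that reproducibly exceed untreated lanes and display them separately. Reactive uridines will be compared with known pseudouridine sites.

2. Folding restraints will come from A and C. Only that file will list G and U as missing.

3. Before interpreting any U band, we will incubate about 30 micrograms of untreated total RNA with 0.17 M CMCT, a carbodiimide, in denaturing urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. After precipitation, four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, will remove G and U adducts while sparing those on pseudouridine N3.

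4. We will map stops alongside RNA processed without CMCT. Widespread G and U stops will prompt a repeat for incomplete reversal. Strong natural stops will remain unassigned.

5. Sites positive in both assays will be called probable accessible pseudouridines, and those positive only with CMCT probable shielded ones. Sites positive only with DMS may be uridines in unusual environments. Untested candidates will carry both explanations. DMS silence will establish neither pairing nor lack of modification.

6. We will probe an unmodified transcript and cellular RNA after identical refolding. Bands restricted to the latter will support modification. Both are needed because refolding leaves pseudouridines intact.

7. The depletion comparison will include G and U, since protein binding can suppress their bands too. We will flag changes of at least 1.5-fold averaged across the three experiments, without claiming direct contact.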